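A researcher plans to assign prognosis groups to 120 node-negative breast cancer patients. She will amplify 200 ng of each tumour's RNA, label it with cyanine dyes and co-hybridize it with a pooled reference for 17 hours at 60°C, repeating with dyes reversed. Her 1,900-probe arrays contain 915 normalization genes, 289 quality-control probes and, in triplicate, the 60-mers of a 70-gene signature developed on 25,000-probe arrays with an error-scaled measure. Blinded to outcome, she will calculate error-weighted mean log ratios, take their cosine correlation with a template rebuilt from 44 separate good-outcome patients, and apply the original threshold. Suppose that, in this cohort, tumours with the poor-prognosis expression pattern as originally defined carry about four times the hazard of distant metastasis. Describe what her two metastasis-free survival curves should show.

Let's start with what has to survive the move between arrays: each tumour's pattern across the 70 genes, and which side of the threshold it falls on. We have the same 60-mers, so we are measuring the same transcripts. Dropping thousands of unrelated probes matters mainly for normalization, and 915 normalization genes give us ample support for that. Triplicate spots and dye reversal further reduce noise and dye bias.

Could the new expression measure distort the scores? An error-scaled measure and an error-weighted mean log ratio weight genes somewhat differently, but they preserve the direction of each change. Cosine correlation ignores overall scale, and the template is rebuilt in the new units from independent patients. To erase a fourfold hazard difference, we would have to misassign a large share of tumours. Modest reweighting across 70 genes should mostly swap those already near the cutoff.

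We should also consider the reference pool, since a very different pool would shift the ratios and could move the effective threshold. With one pool used throughout, comparable to the original, that shift should be small, and nothing described suggests otherwise.

So we expect two clearly separating curves, with the good-prognosis group staying high and the poor-prognosis group falling faster, particularly in the first five years. The hazard ratio should be near four, perhaps slightly lower because of borderline calls. Under proportional hazards, poor-group survival is approximately good-group survival raised to the fourth power. As a rough illustration, 90% metastasis-free at five years would pair with 66%, and 85% at ten years with 52%. With 120 patients, the curves will be visibly stepped and the confidence interval wide, but around 30 metastases would usually be enough to show a significant separation.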